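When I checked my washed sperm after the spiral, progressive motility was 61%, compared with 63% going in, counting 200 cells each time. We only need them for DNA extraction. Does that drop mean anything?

No, that difference is well within counting noise. With 200 cells per count, each estimate has a 95% margin of about 7 percentage points, and the two would need to differ by about 10 points to suggest a real change. Yours amounts to 126 progressive sperm versus 122, which you could easily get by counting the same tube twice.

Even a small real drop would not matter here, because immotile sperm yield DNA too. There is no need to recount or change the spiral settings, so go ahead with the extraction. These points matter more for that:

- Make sure you have enough cells. Each sperm contains about 3 pg of DNA, so a million give at most about 3 µg, before extraction losses.
- Look for remaining round cells if you plan methylation or other sperm-specific measurements, since a little somatic DNA can bias the result.
- Use a lysis protocol intended for sperm. Their tightly packed chromatin needs a reducing agent, typically around 40 mM fresh DTT alongside detergent and proteinase K at 56°C. If the yield is poor, check a drop of lysate for intact heads and digest longer if you see them.

If you are not extracting today, pellet the cells, remove the supernatant and freeze them at −80°C.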